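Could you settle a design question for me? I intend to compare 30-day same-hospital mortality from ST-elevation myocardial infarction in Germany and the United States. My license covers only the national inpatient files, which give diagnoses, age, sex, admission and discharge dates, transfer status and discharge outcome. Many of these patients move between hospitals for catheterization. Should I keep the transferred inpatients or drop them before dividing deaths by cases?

Keep them, under the same rule in both countries. There is another imbalance you need to deal with, though. A patient who dies in the emergency department before admission appears in the German file but not in the American one. Your U.S. rate will be too low however well the diagnoses match.

Start with your planned rate, deaths D over cases N. Next, in each country, find the N0 stays with identical admission and discharge dates and the D0 deaths among them. Calculate (D − D0)/(N − N0). Standardize both versions by sex and 5-year age group, then form the German-to-U.S. ratios.

In ST-elevation infarction, this lowers the ratio about as much as adding the missing emergency deaths would. It has a price: for heart attacks overall, it removes over a quarter of deaths where recording is complete. It therefore understates absolute mortality and could conceal real differences in early treatment. Overnight stays shorter than 24 hours also remain.

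Retain the transfers, and present the ratios with and without same-day stays together.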